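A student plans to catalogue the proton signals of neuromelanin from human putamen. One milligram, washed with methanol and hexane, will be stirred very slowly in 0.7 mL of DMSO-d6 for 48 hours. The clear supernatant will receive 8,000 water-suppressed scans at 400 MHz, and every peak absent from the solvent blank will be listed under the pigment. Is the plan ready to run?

The last step treats everything found with a structure as a piece of it. When a measurement cannot distinguish members from close neighbours, the membership list grows too long. Microscopists meet this when a protein on the rim of one membrane pit overlaps an adjacent pit in the image and is credited to the wrong one.

The neighbours here are compounds that cling to the pellet through washing and then enter the DMSO. The blank never touches the pellet, so it cannot reveal them. Since only about 50 µg of the milligram dissolves, even traces give conspicuous peaks, and the catalogue would exaggerate the pigment's aromatic and protein signals.

The stirring and acquisition can stand, but a first extract is insufficient for assignment. The student should keep the pellet, extract it two or three more times with fresh solvent, and record each spectrum identically. Signals from the lipid dolichol at 1.6, 2.0 and 5.1 ppm should remain, whereas the aromatic peak at 7.2 ppm disappears and should be excluded. Before completing the list, she should also record a water-suppressed diffusion spectrum and query every peak that diffuses faster than the 5.1 ppm signal.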